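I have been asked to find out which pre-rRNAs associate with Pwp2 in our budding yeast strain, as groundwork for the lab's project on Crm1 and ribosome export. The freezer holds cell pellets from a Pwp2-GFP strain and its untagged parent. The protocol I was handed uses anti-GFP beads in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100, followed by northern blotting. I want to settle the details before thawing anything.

Does this buffer suit the job? I would worry if Crm1 were on the beads. Crm1 pulldowns in this mixture can lose every pre-rRNA, even nucleolar 35S, although the bait itself is recovered. For those I would use phosphate and NaCl with EDTA, fluoride, vanadate and 0.2% NP-40.

My tag is on Pwp2, though, and I am only measuring its RNAs. Nothing here depends on an exportin staying bound. Pwp2 is an ordinary 90S assembly factor, for which the standard buffer works well, and the magnesium helps keep particles intact. I will follow the protocol as written.

I will lyse both strains in parallel, bind equal amounts of cleared extract in the cold, and wash in the same buffer. One fifth of the beads will go to a western blot for the bait, and I will extract RNA from the rest. I expect 35S and 23S to be enriched over the untagged parent, with 20S, 27S and 25S at background, because Pwp2 is restricted to early particles.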